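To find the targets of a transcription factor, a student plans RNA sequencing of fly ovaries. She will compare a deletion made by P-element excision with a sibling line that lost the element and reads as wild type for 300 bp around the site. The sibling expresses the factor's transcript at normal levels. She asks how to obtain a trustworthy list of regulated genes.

The list measures mutant against control, so it depends on the control having a working gene. That control also underwent excision, which can apparently leave a tiny indel 1–2 kb from a clean site, at an unknown frequency. Neither a short read nor normal expression excludes this, and two damaged lines could conceal real targets.

Therefore, before making libraries, sequence overlapping amplicons across the control's whole gene, promoter and at least 2 kb of each flank. Because older variants come from the parental insertion chromosome, sequence that alongside. Use a control with no new changes.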